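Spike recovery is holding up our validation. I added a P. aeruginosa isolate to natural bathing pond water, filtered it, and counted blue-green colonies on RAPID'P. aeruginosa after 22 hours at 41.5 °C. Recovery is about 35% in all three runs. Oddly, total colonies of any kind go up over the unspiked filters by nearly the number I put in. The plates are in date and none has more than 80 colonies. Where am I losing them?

They're almost certainly on the filter but not being counted, since your total rises by nearly the whole spike. There are four likely reasons, in this order:

1. Counting only blue-green is too narrow. On this agar at 41.5 °C, many or most P. aeruginosa colonies are brown-tinged. Recount your spiked and unspiked filters or photographs, including blue, green, brown and mixed shades.
2. Your isolate is a slow or weak colour producer. Photograph at 22 hours, since colonies merge later, and reread at 44. Compare it with a reference strain such as ATCC 27853.
3. The incubation is too warm for your isolate to colour well. Check your insert, as I believe it specifies 36 ± 2 °C for 22 to 30 hours, though 41.5 °C is workable for pond water.
4. Pond flora or sediment is interfering with the colour. Crowding is unlikely at your counts, but smaller volumes would reduce any deposit.

If recounting restores recovery, write the wider colour definition into your method. Add a restreak directly on the same agar for 22 hours at 41.5 °C, since most pond lookalikes fail without the membrane while nearly all P. aeruginosa regrow with a target colour.

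Otherwise, one run should separate the rest. Spike about 50 CFU of each strain separately into sterile water and pond water, incubate duplicates at 36 and 41.5 °C, and read at 22, 30 and 44 hours. Include unspiked filters and a nonselective inoculum count. See whether any pale colonies follow temperature, strain or water, marking them at the first read to catch late colour.

Either way, confirm about ten brown or pale colonies by MALDI-TOF or PCR. If your isolate stays pale under the insert's conditions, validate with the reference strain and document the limitation. If native pond strains do likewise, fall back on an MPN method under ISO 16266-2, as CN agar under ISO 16266 only suits water with little background flora.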